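When does "no effect" mean "not involved"?

Dopamine release evoked by light-driven stimulation of mouse cortical fibres can persist after a nicotinic blocker is injected into the body. It nevertheless depends largely on those receptors, as local infusion reveals. Possibly the artificial drive overcomes an incomplete block. Any forceful trigger raises this doubt about a negative result.

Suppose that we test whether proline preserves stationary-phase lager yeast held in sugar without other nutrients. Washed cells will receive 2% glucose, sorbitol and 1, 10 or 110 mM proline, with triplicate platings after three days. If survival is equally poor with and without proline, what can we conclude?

Only the protectant varies, while the trigger stays strong enough that it might override partial protection. Glucose matches the stimulation and proline the blocker, so we could wrongly write proline off. Whereas the mouse experiment calls for better delivery, ours calls for less trigger.

In laboratory yeast, 10 mM glucose kills as fully as 2% (110 mM), yet permits three or more logs of proline rescue that the higher dose hides. The reason is unproven, and lager yeast needs checking.

1. Record only "no protection detected at 2% glucose".
2. Titrate glucose from 0 to 110 mM, sampling closely below 10.
3. Retest proline at the lowest dose giving full killing, beside 110 mM.
4. Compare protection at both before calling it inactive.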